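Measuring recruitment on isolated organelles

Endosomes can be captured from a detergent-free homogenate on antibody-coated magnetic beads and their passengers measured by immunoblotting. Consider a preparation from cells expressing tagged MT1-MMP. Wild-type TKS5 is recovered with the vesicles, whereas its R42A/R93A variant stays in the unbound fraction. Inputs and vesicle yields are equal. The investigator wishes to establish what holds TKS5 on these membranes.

A band appears in the bead fraction whenever some attachment survives washing, whether that attachment is to a lipid or to a protein. Its disappearance identifies the anchor only if the mutation is selective.

R42A/R93A is not selective. The R42A change eliminates detectable phosphoinositide binding while mostly sparing MT1-MMP association and endosomal targeting. The R93A change mostly spares lipid binding while eliminating the other two. Combining them makes a modest lipid contribution appear essential.

Repeat the isolation with each single mutant, holding MT1-MMP expression constant, and normalise bound TKS5 to input and vesicle yield. In parallel, assay lipid binding and co-immunoprecipitation with MT1-MMP from detergent lysates, using whole TKS5 and the PX domain alone.

Because washing can strip weakly held protein, corroborate the result by imaging wild type during 15 minutes of PI3P depletion with 6 µM SAR405. Also test tailless MT1-MMP in a knockout background. Accept two inputs when these approaches agree, remembering that the association may be indirect and that lipids may count for more without MT1-MMP overexpression.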